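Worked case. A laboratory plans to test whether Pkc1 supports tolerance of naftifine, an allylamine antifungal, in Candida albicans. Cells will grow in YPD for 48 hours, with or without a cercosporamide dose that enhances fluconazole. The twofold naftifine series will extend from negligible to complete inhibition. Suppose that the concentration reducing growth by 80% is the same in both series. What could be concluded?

A badly placed dose range is the familiar explanation, but this one spans the whole response.

The weaker link is that confidence in the probe is borrowed from a different combination. An unchanged endpoint can mean either that the target is unimportant or that the combined chemicals obstruct each other, and success with another partner cannot distinguish these. Here the fluconazole result shows only that cercosporamide is active. If it clashes with naftifine, the laboratory would dismiss a kinase that matters.

There are grounds for suspicion. With terbinafine, another allylamine, cercosporamide can give a false negative while staurosporine reveals Pkc1's role. It also reportedly protects hypersensitive mutants, probably through inactivation between the compounds. The evidence is modest, and whether naftifine behaves similarly must be tested.

The result would therefore be inconclusive until this pairing had been checked. Expose a hypersensitive strain to an inhibitory naftifine concentration, with and without cercosporamide. Rescue would make the negative uninformative about Pkc1. Also repeat the gradient with staurosporine, titrated between about 5 and 1,000 ng/mL to the highest dose sparing 90% of growth, and examine that pair for antagonism too. If cercosporamide was concealing the effect, a compatible inhibitor should lower the endpoint, a finding to confirm genetically.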